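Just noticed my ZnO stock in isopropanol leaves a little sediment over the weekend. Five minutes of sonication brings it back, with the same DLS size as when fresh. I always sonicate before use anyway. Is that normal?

Yes, that's normal. ZnO is about seven times as dense as isopropanol, so larger particles and loose clusters settle over a weekend. Getting the fresh DLS size back shows that they're redispersing well, so carry on sonicating as you do. Just draw your aliquot soon afterward to keep the concentration consistent.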